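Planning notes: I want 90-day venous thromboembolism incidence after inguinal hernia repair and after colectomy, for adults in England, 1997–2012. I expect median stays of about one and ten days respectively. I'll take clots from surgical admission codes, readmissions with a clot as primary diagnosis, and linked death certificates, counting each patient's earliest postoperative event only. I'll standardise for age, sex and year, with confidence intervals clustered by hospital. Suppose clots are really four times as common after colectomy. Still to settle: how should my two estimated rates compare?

The two groups spend different parts of the 90 days under hospital observation. Clots diagnosed during the surgical stay can be coded whatever their severity, whereas later ones count only if they cause admission or death. Over this period in England, deep vein thrombosis was increasingly treated without admission, and requiring a primary diagnosis loses further events. Equal losses would cancel in the ratio, but these losses are unequal.

Postoperative risk persists for weeks. A one-day hernia stay covers almost none of it, while a ten-day colectomy stay might contain roughly 40% of the clots. If about half of post-discharge clots are captured, the hernia estimate recovers about 50% of events and the colectomy estimate recovers 40% plus half of the remaining 60%, or 70%. A true ratio of four then appears as 4 × 70/50, or 5.6. With post-discharge capture of 70% or 30%, it appears as roughly 4.7 or 7.7.

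Incomplete inpatient coding would offset some of this, but cancellation would require inpatient clots to be recorded as poorly as those after discharge, which is unlikely. Colectomy patients are also probably readmitted more readily. Standardisation and clustered intervals do not correct these differences.

Both rates should therefore come out too low, the hernia rate more so, making colectomy appear more than four times as risky, plausibly five to six times on these rough assumptions. Linking primary care records, such as CPRD, with anticoagulant prescriptions to confirm events would recover many missing clots. Otherwise, the outcome should be labelled hospital-recorded or fatal thromboembolism, with inpatient and post-discharge events reported separately.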